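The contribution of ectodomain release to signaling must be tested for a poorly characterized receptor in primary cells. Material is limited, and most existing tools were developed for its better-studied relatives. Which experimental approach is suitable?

I would block shedding of the endogenous receptor, measure signaling, and ask whether adding back soluble ectodomain restores the response. Inhibitors give the quickest first answer, but a cleavage-resistant receptor provides the specific test.

1. Establish that release occurs. Targeted mass spectrometry of concentrated serum-free medium needs no receptor antibody. Develop the assay with tagged receptor in a cell line, and spin at 100,000 g to remove vesicles. Trust antibodies raised against relatives only after testing them on transfected and knockout cells.

2. Choose a small-scale readout. Phospho-flow or imaging can work with roughly 10,000 to 50,000 cells per condition. Start with the relatives' pathways at 0, 5, 15 and 60 minutes after stimulation.

3. Pretreat for 30 minutes with vehicle or 10 µM marimastat. If release falls, try 1 to 3 µM GI254023X, which favors ADAM10. Otherwise, test BACE and serine protease inhibitors. All affect other substrates, so signaling changes are only suggestive.

4. Map the cleavage region in the cell line and screen a few short stalk deletions or replacements, since sites often differ between relatives. A domain swap that makes a relative uncleavable may leave your receptor's cleavage intact and disrupt partner binding. Keep a mutant with low shedding but normal surface expression and binding to ligand and any known co-receptors. If a partner raises wild-type surface levels, coexpress it to check that the mutant responds too.

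5. In primary cells, remove the endogenous receptor with Cas9 ribonucleoprotein and restore guide-resistant wild type or mutant at matched, near-native surface levels. Include empty vector and mutant plus ectodomain, titrated around the concentration normally released. Compare within at least three donors or preparations.

Rescue by ectodomain supports an active soluble fragment. Increased mutant signaling suggests that shedding removes receptor or generates a decoy. Reduced signaling without rescue suggests that the remaining stub matters, which you can test with a truncated receptor and a gamma-secretase inhibitor. Lost binding to an unknown partner could look the same, so confirm with a second, different mutant.

If the cells tolerate editing poorly, combine inhibitors and add-back with sheddase siRNA, and keep the mutant comparison in the cell line. Either way, save the medium from every signaling well to get both measurements from the same cells.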